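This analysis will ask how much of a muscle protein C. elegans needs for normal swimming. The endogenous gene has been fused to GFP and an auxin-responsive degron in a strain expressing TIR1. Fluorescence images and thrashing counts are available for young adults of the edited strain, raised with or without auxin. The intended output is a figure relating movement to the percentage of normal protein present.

Because the fusion may alter abundance even without auxin, we will add the untagged TIR1 parent, treated and untreated. GFP cannot measure that strain, so all four stage-matched groups will be assayed with an antibody to the native protein, normalised to loading, and scored for thrashing.

We will report, with confidence intervals, the baseline (untreated edited / untreated parent), the fraction retained (treated edited / untreated edited) and their product. Movement will be plotted against the product, which is the fraction of normal protein. A product near one will count as inadequate depletion, however far fluorescence falls.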